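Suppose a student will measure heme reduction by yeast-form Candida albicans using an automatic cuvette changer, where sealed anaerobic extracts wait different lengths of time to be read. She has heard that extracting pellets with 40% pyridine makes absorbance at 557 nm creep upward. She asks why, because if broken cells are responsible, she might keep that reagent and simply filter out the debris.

**1. Why does the signal rise?**

The cause has not been established. Concentrated pyridine may lyse cells and release interfering molecules. Even if that explanation is right, dissolved molecules could pass through a filter, so it gives her no grounds for relying on filtration.

**2. What would the rise do to her results?**

Percent reduced is 100 × A557 before dithionite / A557 after, using blank- and baseline-corrected values. In a 40% extract, the numerator grows while the cuvette waits. Samples late in the queue would therefore appear more reduced than equivalent samples read early. Extracts made with 10% or 20% pyridine stay fairly steady.

**3. Should she filter or change the reagent?**

She should change the reagent, which works without her knowing the mechanism. Inside the anaerobic chamber, she should resuspend each pellet in 600 µL of deoxygenated 10% pyridine in 0.2 M NaOH for 1–2 minutes and centrifuge. She should then combine 500 µL of supernatant with 125 µL of phosphate-buffered saline and 375 µL of the 40% reagent, and seal this 20% mixture in a cuvette for the changer.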